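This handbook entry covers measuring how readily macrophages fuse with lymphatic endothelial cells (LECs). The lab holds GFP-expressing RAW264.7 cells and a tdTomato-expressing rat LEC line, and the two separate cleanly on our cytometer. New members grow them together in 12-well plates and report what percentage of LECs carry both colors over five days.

Use serum only for attachment. Expect a couple of percent double-positive cells at most in 10% FBS, and up to roughly a third without serum.

1. Seed 20,000 macrophages and 50,000 LECs per well in 1 mL DMEM with 5% FBS. Adjust until the cells touch, because fusion requires contact.
2. Next morning, wash three times with calcium- and magnesium-free DPBS to remove residual serum.
3. Add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, without serum or endothelial growth factors. This step matters most, possibly because it mimics tissue stress.
4. Stay serum-free for five days, harvesting parallel wells daily as hybrids accumulate. If the medium acidifies, replace part with the same recipe in all serum-free wells.
5. Keep a 10% FBS co-culture as the negative control and starved monocultures to reveal cell death. Mix monocultures at harvest to measure background.
6. Among live singlets, calculate 100 × double-positive cells / all tdTomato-positive cells.
7. Confirm shared cytoplasmic labels and multiple intact nuclei by microscopy, because engulfment also produces double-positive cells.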